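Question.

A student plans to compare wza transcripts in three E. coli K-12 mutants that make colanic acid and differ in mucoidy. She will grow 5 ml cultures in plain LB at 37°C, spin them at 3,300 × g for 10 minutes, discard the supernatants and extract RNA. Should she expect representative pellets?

Model answer. Her measurement includes only cells that pass an additional test, namely sinking. Such requirements can exclude real positives, as screening T cells for multiplication excludes some that kill tumours.

Here, exclusion would need a capsule that holds cells in suspension. Strains with anchored colanic acid can behave that way after a day at 30°C with added glycerol, while looking only slightly mucoid despite high expression. Pouring off the supernatant then loses the cells of interest.

Her cultures, however, grow at 37°C without added carbon, and under either condition that resistance is largely absent. She should expect ordinary, representative pellets. She can spin and decant as planned, then compare wza by RT-qPCR, normalised to 16S rRNA and the parent, to rank expression in that medium.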